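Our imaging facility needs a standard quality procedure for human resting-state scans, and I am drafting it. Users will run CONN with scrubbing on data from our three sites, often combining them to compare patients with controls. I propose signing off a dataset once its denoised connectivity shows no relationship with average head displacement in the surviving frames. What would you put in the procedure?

Require three checks, because connectivity can pass yours while still tracking how many frames people lost. Correlate each denoised connection across participants with mean motion, scrubbed count and proportion retained. Compare each distribution with a null from permuted participants, adopting the conventional target of over 95% overlap.

Exclude corrupted images, failed normalisations and retained proportions below the whole dataset's Q1 − 3 × IQR. Together, these exclusions clear most failing sites.

Then repeat all three checks per site and in any combined sample, which can fail even when every site passes. Base sign-off on those results.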